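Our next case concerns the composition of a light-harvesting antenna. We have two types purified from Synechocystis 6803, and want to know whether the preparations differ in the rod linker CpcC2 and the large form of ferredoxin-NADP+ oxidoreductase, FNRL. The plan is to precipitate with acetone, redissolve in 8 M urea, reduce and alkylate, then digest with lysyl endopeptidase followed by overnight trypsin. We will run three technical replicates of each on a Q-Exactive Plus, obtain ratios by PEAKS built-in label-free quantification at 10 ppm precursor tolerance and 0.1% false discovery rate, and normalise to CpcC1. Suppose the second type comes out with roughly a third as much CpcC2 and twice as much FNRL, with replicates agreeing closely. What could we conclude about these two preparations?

Each ratio compares the same peptides between preparations, so a bias matters only if it affects the two differently, and affects the target differently from CpcC1.

I would first consider the software. PEAKS could mismatch features between runs or integrate an interfering peak, and technical replicates could repeat that error. However, these are purified, fairly simple samples, and both proteins should give several good peptides. At 10 ppm with stringent identification, a spurious twofold or threefold change would need several peptides to err together. That is unlikely, and a look at their extracted chromatograms would reveal it. An error in CpcC1 alone would also move both ratios the same way, whereas yours move oppositely.

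Then there is the chemistry. Acetone can bring down residual phosphate and leave pellets that dissolve unevenly, while urea can carbamylate lysines and inhibits trypsin unless diluted. Alkylation adds minor side products, and tubes adsorb some peptides. With identical handling, these losses largely cancel, and normalisation removes differences in overall recovery. Selective losses of this size are improbable.

Finally, the short form of FNR shares its sequence with FNRL. It lacks the rod-binding domain, though, so little should accompany purified antennas. Agreement of the N-terminal peptides with the shared ones would confirm the assignment.

You can conclude that, relative to CpcC1, the second preparation contains about a third as much CpcC2 and twice as much FNRL. Since CpcC1 occurs about once per rod of two or more hexamers, and CpcC2 adds the distal hexamer, this is consistent with fewer full-length rods and more FNRL per CpcC1-containing rod. These are relative averages for the two preparations, and do not give absolute copy numbers or show that FNRL displaces CpcC2.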